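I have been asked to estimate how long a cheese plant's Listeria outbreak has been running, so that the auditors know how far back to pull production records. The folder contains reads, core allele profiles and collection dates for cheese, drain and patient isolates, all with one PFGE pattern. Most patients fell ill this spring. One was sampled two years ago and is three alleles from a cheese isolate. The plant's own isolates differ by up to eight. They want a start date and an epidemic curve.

My start date moves by two years on the membership of one patient, so I need to settle that first. Three alleles sounds persuasive, but this lineage could also live at another producer. An outsider can easily fall within the plant's spread of eight. What I need to know is whether the old isolate shares the variants that define the plant's clade.

I will keep every cheese and drain isolate and request more if sampling was sparse, so that I can tell shared changes from individual ones. I also need unrelated PFGE matches and an outgroup, perhaps the same sequence type with a different pattern.

The folder does not say how alleles were called. I will generate summary calls from assembly-based and assembly-free calling, ignoring missing loci pairwise. Read-based core calls alone could lose what little signal there is.

Then I will run neighbor joining and root on the outgroup. UPGMA's equal-rate assumption could pull the old isolate in ahead of a divergent drain isolate, and a minimum spanning tree may settle nothing. My provisional cases will be those in the clade with the plant and linked patients, with distances noted.

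Before plotting dates, I will confirm with whole-genome SNPs. That means mapping to a close, preferably closed reference, filtering clusters of three or more variants within 1,000 bases, bootstrapping a maximum likelihood tree, and recounting without the outgroup.

This approach has limited validation, so I must see my unrelated controls fall outside. I will list what separates each excluded isolate from all members and inspect reads at disputed indels, repeats or intergenic sites.

Only after checking food histories and traceback will I draw the curve. If the early patient remains unresolved, the auditors get both dates for the earliest known illness, with the reason.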